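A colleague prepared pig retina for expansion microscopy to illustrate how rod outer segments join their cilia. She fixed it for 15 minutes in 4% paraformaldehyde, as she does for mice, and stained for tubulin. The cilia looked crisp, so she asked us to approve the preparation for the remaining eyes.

Crisp cilia cannot vouch for outer segments. In dogs, such brief fixation spares the cilium while severely damaging the outer segment. Fixing eyecups for 3 hours in 4% paraformaldehyde and then 24 hours in 2% protects outer segments better, without detectably limiting expansion or displacing ciliary proteins. Pigs may differ, so she should run both schedules on matched eyes, keeping SDS denaturation at 95°C for 90 minutes. Approval should wait until she has measured expansion and compared rhodopsin and cone arrestin staining against unexpanded sections.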